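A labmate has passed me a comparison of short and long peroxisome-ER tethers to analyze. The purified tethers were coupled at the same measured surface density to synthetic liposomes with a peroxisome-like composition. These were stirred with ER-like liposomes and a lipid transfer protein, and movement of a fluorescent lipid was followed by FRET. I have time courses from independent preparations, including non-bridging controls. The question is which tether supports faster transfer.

Can I compare these directly? In cells I would hesitate, because changing a linker can change how well a tether reaches peroxisomes and where those peroxisomes settle. Equal expression then fails to isolate spacing. Native ACBD5 contacts can also conceal differences, which is why a cellular comparison needs ACBD5 both depleted and intact.

Here, though, the membranes are synthetic liposomes carrying a measured, equal density of purified tether. No cellular targeting step can favor one construct, there is no nucleus to gather around, and there is no native tether to remove. The ordinary comparison answers the question.

I will fit the initial linear part of each time course and subtract the slope of its matching non-bridging control. After averaging technical repeats, I will calculate the long-minus-short difference within each independent preparation and report the mean with a 95% confidence interval.

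If that interval excludes zero, I will name the faster tether for these assay conditions. If it does not, I will say the data do not distinguish them.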